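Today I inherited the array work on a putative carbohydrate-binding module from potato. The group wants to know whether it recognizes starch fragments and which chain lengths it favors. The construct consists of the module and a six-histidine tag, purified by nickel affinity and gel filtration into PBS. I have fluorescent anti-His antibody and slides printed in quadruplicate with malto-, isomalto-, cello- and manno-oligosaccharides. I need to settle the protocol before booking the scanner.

I'll run the standard assay in sugar-free buffer and read reproducible starch fragment signals as binding by the module.

Those spots would need special handling if the protein were fused to maltose-binding protein. That tag binds maltodextrins itself, sometimes even in 10 mM maltose, which is why such fusions are screened with maltotriose. My construct carries only six histidines, which provide no sugar-binding site. A competitor would have no tag activity to block and could suppress the very interaction I've been asked to measure.

My sequence of work will be as follows.

1. I'll spin the stock to remove aggregates, measure its concentration and prepare three dilutions in PBS at pH 7.4 with 0.1% BSA. A dilution series should keep saturation from hiding differences between chain lengths.
2. I'll block the slide according to the supplier's directions.
3. I'll precomplex the protein with anti-His antibody for 15 minutes, keeping their ratio constant, and apply each dilution to its own subarray for an hour in a dark, humid chamber.
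4. One more subarray will receive antibody alone, my usual check on the detection reagent.
5. I'll wash twice with PBS containing 0.01% Tween-20 and once with plain PBS, then spin dry.
6. I'll scan below detector saturation, flag damaged spots, subtract local background and average the replicates.
7. I'll accept glycans whose four spots agree, whose signal rises with protein concentration and whose antibody-only spots are negative.

Then I can plot intensity against chain length for the malto series and compare it with the other three families. Printing density and presentation affect brightness, so I'll describe the result as a relative preference. If the group needs dissociation constants, we can measure the best ligands in solution afterward.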